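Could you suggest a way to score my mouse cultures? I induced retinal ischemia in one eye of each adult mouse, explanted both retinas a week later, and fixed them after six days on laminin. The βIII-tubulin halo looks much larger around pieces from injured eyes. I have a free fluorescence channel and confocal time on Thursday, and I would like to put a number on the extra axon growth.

Use that free channel for GFAP, so you can distinguish axons from glia. Ischemia can draw more Müller cells and astrocytes out of explants, and some carry βIII-tubulin, enlarging the halo without adding axons. The evidence is limited and comes from rats, so check your mice for double-labeled cells.

With eye identity hidden, count only thin, continuous, tubulin-positive, GFAP-negative fibers crossing 200 µm from the tissue edge. Use Thursday's confocal sections to recover axons lying on glia. Average about five to eight attached explants per retina, then compare each mouse's eyes.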